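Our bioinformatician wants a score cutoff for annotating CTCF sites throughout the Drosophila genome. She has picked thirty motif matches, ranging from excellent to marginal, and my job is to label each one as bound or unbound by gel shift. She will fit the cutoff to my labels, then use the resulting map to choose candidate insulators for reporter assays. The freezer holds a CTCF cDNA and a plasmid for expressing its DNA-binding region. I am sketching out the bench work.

Her cutoff will depend on my negatives as much as my positives. The ready-made plasmid would save time, but the eleven zinc fingers alone can fail to shift sites that whole fly CTCF binds. Those false labels could distort the cutoff and drop real sites from her map. I cannot correct for this afterwards, because no general miss rate is known. I need full-length protein from the outset.

1. I will clone the complete coding sequence as a GST fusion and express it in E. coli, which can supply enough active material. I will check that the purified product is intact, expecting a calculated mass near 120 kDa. If it breaks down, I will lower the induction temperature first.

2. I will label probes of 150–250 bp. My controls will be an established site, an unrelated fragment and GST alone.

3. Each initial reaction will get 0.2 µg of fusion in PBS, pH 7.4, containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC).

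4. After 15 minutes at room temperature, I will load a 3.5% native polyacrylamide gel in TAE and run it for three hours at 12 V/cm and 4°C.

5. I will write "unbound" only when a probe stays free across a full-length titration that shifts the established site. Doubtful shifts will get a mutated-motif control.

6. If I also try the fingers, I will match molar amounts. Picomoles equal nanograms divided by kDa, so 200 ng of the complete fusion is about 1.7 pmol. With clean controls, a probe shifted only by the complete protein goes down as "bound".

I will also tell her that these labels describe the ability to bind. Even an excellent match may be vacant in cells, so we should check her reporter candidates by chromatin immunoprecipitation.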